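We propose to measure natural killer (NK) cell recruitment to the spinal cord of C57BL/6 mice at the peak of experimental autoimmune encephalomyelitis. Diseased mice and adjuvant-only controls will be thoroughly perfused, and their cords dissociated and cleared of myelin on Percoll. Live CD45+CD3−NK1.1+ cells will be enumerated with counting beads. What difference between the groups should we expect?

Most reviewers would ask about blood left in the vessels, but your perfusion deals with that. My concern is that a single positive marker defines the cells, in a tissue transformed by inflammation. A detector adds together every source of its target, including sources nobody has catalogued. In mouse heart, PCR across the last exons of triadin overstates the long transcript, because a separate RNA carries those exons too.

Your second source could be activated myeloid cells. I would expect the gate to grow, but perhaps by more than NK recruitment warrants.

In symptomatic SOD1-G93A cord, microglia and F4/80+ myeloid cells can be NK1.1-positive, so a larger gate doesn't establish more NK cells. Findings vary even there, and for your model this is only a suspicion. Please test it by adding CX3CR1, F4/80, NKp46 and CD49b, and measuring NK1.1 in microglia and macrophages against their own backgrounds. Base the recruitment claim on nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells.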